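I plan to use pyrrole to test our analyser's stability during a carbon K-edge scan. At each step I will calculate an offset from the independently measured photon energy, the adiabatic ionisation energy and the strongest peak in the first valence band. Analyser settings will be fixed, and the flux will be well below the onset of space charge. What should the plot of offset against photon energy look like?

Space charge at the absorption maximum need not concern you at that flux. But your test treats the tallest feature in a group as having a fixed identity. When conditions shift intensity within the group, the tallest feature changes, and a steady instrument seems to wander.

Off resonance, your strongest peak is the origin. On resonance, nuclear motion can favour vibrationally excited ions, which leave slower electrons. Expect the offset, taken as predicted minus measured kinetic energy, to rise across the absorption feature, perhaps by one to a few tenths of an eV. You could wrongly blame the analyser.

Base the test on the band with the most constant envelope, even if it is broader. Find it by overlaying the isolated participator bands on a calibrated direct spectrum at matched resolution, trying the peak near 9.2 eV first. Use the chosen peak's direct binding energy in Δ = (hν − BE_ref) − KE_ref. With a stable reference and analyser, that plot should be flat.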